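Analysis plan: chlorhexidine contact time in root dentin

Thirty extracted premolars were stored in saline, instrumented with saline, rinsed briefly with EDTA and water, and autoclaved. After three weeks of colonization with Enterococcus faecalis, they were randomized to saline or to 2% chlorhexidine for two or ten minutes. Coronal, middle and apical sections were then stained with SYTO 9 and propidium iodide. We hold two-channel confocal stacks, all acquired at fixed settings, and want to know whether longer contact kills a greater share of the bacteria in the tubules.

The customary first analysis is to compare red fluorescence as a fraction of total fluorescence, and we will use it here.

That fraction can overstate killing when dentin has been exposed to sodium hypochlorite, particularly together with EDTA. The damaged matrix can stain red without any bacteria, most strongly beside the canal. Our teeth met no hypochlorite during storage, instrumentation or treatment, and they were sterilized by autoclave. A brief EDTA rinse alone does not raise the same concern. We therefore plan no correction for hypochlorite damage and will proceed as follows.

1. An analyst blinded to group will trace the canal wall in each stack and exclude the lumen, cracks and cutting debris.
2. The analyst will sample the same depth bands in every section, including both buccolingual and mesiodistal fields, because sclerosis makes penetration differ by direction.
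3. We will apply one routine background subtraction and one set of channel thresholds to all groups.
4. For each field, we will calculate red/(red + green). Fields without bacterial signal will be recorded as empty, and the remaining values will be averaged within each section.
5. We will fit a mixed model with treatment, root level and sclerosis grade as fixed effects and a random intercept for tooth, since sections from one tooth are related. We will inspect the residuals and transform the outcome if needed.
6. The primary contrast will be ten minutes against two minutes at matching root levels. Each contact time will also be compared with saline, which supplies the baseline for cells that died during growth or handling.

We will report differences with 95% confidence intervals. A higher red fraction will be read in the ordinary way, as a larger share of bacteria with damaged membranes.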